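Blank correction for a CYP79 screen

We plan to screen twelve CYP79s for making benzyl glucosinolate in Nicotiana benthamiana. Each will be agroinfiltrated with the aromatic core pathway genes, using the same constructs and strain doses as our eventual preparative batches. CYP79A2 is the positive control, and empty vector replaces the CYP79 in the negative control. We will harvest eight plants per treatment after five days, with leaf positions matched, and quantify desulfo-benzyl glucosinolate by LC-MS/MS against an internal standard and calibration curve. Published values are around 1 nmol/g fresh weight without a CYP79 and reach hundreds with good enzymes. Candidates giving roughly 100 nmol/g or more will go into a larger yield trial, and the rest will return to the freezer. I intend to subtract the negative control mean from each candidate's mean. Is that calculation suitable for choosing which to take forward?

Your expected background is about 1 nmol/g and your cutoff is about 100, so the correction amounts to roughly one percent at the point where it could affect a decision. Variation among infiltrated plants will very probably be larger than that.

The empty vector control is a sensible blank because it retains the other things that could generate signal. Agrobacterium provokes defense responses that can shift phenylalanine metabolism, and the core pathway enzymes can convert any phenylacetaldoxime the plant makes for itself. Both are present in your negative control. Replacing the CYP79 strain with an empty vector strain also keeps the bacterial dose comparable.

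Subtraction does assume that this background stays the same when a CYP79 is added, which may not be exactly true. An extra P450 draws on heme, reductase and expression capacity, and one that prefers another amino acid could send competing oximes through the core pathway. However, even abolishing the background would make your corrected value wrong by only about 1 nmol/g. In the other direction, endogenous production would have to rise many tens of times to make a poor candidate look good. And since your preparative batches will use the same constructs and doses, any such effect on benzyl glucosinolate output is part of the yield you are selecting for.

The measurement gives little reason for concern either. Other glucosinolates made from different amino acids should generally be distinguished by mass and retention time, while the internal standard and calibration curve address recovery and response. Matched leaf positions and eight plants per treatment are reasonable for a coarse screen, and CYP79A2 will show whether the pathway worked in that run. Your own negative control will also reveal whether the background is as low as you expect. A candidate sitting very near 100 could fall on either side by chance, but that would happen with any blank correction, and your threshold is approximate anyway.

So yes, subtract the negative control mean and take forward the candidates at roughly 100 nmol/g or more. I am confident that the calculation is suitable for that choice.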